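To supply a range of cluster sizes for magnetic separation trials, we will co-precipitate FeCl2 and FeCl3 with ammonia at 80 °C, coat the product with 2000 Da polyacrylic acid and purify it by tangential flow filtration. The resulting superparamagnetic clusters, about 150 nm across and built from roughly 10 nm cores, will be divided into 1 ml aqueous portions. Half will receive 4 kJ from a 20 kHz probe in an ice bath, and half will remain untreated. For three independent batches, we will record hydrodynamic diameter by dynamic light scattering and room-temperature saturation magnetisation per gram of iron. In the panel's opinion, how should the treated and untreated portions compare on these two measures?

I know probe sonication works best on agglomerates held together by weak contacts, with a stabiliser available to keep the fragments apart. Do these clusters qualify? If their cores were fused throughout, they would barely shrink. Co-precipitated clusters usually contain some tightly joined cores, but larger assemblies are held mainly by surface forces and polymer bridges. A dose of 4 kJ in 1 ml is ample to break many of those, and charged polyacrylate should limit reaggregation.

I also wonder whether the magnetism survives. Saturation magnetisation belongs to the 10 nm cores, which cavitation is unlikely to fracture. Sonication does generate oxidants, but I roughly estimate a micromole or less, against about six micromoles of ferrous iron per milligram of iron in magnetite. Even complete conversion to maghemite would cost only around a fifth of the magnetisation, so partial oxidation in a cooled sample should cost much less. Titanium shed by the probe would not affect a value expressed per gram of iron.

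I expect the treated portions to have a clearly smaller hydrodynamic diameter, plausibly below 100 nm though well above the single-core size, with essentially unchanged saturation magnetisation per gram of iron. They should remain superparamagnetic but separate more slowly, because each cluster carries less magnetic material.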